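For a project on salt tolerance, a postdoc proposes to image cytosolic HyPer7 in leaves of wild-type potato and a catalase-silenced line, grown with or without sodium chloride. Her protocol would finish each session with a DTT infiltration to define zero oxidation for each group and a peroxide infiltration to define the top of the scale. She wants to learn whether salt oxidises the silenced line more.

Her zero needs a control. DTT raises the HyPer7 ratio in some tissues, including NahG Nicotiana benthamiana cytosol, and the inflated minimum understates oxidation. Whether silenced or salt-stressed potato does this is unknown. In all four groups, she should infiltrate matched leaves of several plants with water or 10 mM DTT and compare raw F488/F405 at three minutes. If DTT clearly lowers it in every group, she can keep her calibration. If it fails in any, she should compare all groups by raw ratio or relative to unsalted wild-type mock.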